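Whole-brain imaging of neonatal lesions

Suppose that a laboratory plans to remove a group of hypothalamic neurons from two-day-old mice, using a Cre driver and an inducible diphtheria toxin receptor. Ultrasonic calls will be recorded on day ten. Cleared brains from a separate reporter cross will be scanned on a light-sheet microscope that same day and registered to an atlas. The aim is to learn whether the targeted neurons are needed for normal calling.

Scan reporter brains at the age of injection as well as on day ten, and let both scans determine where cells are counted. Complete anatomical coverage cannot recover a signal that has already disappeared.

The precedent comes from the thalamic driver Slc6a4-Cre (208Ito). It weakly marks layer 6 of somatosensory cortex in newborn mice, and toxin given then leaves about half the usual number of Tbr1-positive neurons there. A week after birth, the reporter shows nothing in that layer. A hypothalamic driver need not behave this way, but the precedent is a reason to check.

List every population visible in either scan, including dim ones. In the ablation cross, stain each with an identity marker independent of the reporter and count within matched volumes. Calculate 100 × ablated count / control count, taking the denominator from Cre-negative pups that also received toxin. These counts are necessary because a labeled population may come through with little damage.

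Attribute altered calling to the hypothalamic target only after the other candidates have proved intact or their contributions have been tested separately.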